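"The noise is the same with the lights off, so it can't be the lights." In deuterium MRI, that inference can fail. Lighting may emit interference in both switch positions, probably because its electronics remain powered. The proper reference is the circuit disconnected at its breaker.

More generally, comparing on with off cannot clear a suspect that is active in both states.

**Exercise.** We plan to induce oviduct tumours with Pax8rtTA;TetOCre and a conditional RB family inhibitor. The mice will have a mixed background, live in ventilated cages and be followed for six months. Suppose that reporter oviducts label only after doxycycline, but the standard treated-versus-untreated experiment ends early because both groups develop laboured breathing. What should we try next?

**Solution.** Both groups contain the complete switch, so anything it does at rest will affect them alike. Withholding doxycycline corresponds to using the wall switch, and a Cre-negative littermate to opening the breaker. Without that littermate, we might declare the illness independent of Cre and blame housing or background.

The analogy can't identify the organ. It is a known property of this line that thymic epithelium recombines without doxycycline while the oviduct remains clean. RB family inactivation makes those cells proliferate, and the enlarged thymus fatally restricts breathing.

Next, therefore, examine tissues where the mutation could do harm, beyond those predicted by Pax8. Compare thymus weight and histology in both groups with Cre-negative littermates. Section untreated reporter thymus too, scoring label within EpCAM-positive cells. Unlike electrical noise, recombination can't be switched off afterwards, and less doxycycline won't prevent it. If overgrowth is confirmed, study early lesions only, or recombine oviduct organoids in culture and transplant them into the ovarian fat pad.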